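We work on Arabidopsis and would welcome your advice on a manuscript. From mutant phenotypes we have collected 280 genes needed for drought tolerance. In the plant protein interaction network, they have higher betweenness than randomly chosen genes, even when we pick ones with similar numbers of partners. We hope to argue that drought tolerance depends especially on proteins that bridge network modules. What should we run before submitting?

Your list probably favours processes such as hormone signalling, whose proteins may bridge modules regardless of drought. Equalising partner numbers leaves that explanation open, so compare against genes with the same spread of functions.

Choose a few dozen broad GO process categories, counting ancestors and omitting electronic and interaction-derived evidence. Use annotated network genes only, with drought and related stress genes withheld from the candidate controls.

Start from a random set the size of your retained list. Overlapping annotations defeat category-by-category sampling, so minimise Σ(drought count − control count)² across categories by random single swaps, accepting only decreases. Allow 100,000 attempts, stopping early at zero, and produce 1,000 independent sets. Verify convergence, similar annotation counts per gene and modest overlap, then try finer categories.

At each betweenness quartile, report the fraction of matched and of unmatched sets reaching your value. Support for this approach is mostly from human disease genes, so let those two comparisons show its effect in plants. If your signal disappears, functional composition could explain it. If it remains, claim an association beyond annotated function.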